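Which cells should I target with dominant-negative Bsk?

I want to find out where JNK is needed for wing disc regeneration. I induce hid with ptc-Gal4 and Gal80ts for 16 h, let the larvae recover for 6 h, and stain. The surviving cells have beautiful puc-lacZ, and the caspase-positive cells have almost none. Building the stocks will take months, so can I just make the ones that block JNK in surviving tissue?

Repeat the staining with a shorter pulse before choosing your stocks. Give 6 h at 30 °C and 6 h at 18 °C, alongside shifted controls lacking hid. Cells far into apoptosis lose puc-lacZ signal, so your long pulse could hide a population you need to target. Keep the recovery, because the reporter lags caspase activation by hours. These timings are approximate, so extend recovery if caspase is active but the reporter remains at baseline. If dying cells now label along with survivors, design your stocks to test JNK in both populations.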